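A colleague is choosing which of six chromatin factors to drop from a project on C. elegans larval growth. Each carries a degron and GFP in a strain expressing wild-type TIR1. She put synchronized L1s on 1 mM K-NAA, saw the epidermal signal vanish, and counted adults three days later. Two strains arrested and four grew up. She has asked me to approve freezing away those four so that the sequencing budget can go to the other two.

I would hold off, because the shortlist depends on four negatives obtained with one auxin. A strain that reaches adulthood on K-NAA can arrest on the natural auxin, IAA. Her images do not exclude this, since GFP can vanish equally quickly on two compounds that give different phenotypes. The reason is unknown, although the cells she watched may not be those that control growth. Simply switching to IAA would leave a gap too, as neither compound is always stronger.

The essential repair is to test the strains on each auxin separately at 4 mM. The higher dose matters because, at least with IAA, 1 mM can miss a phenotype.

She should pour four kinds of plate: 4 mM IAA, 1% ethanol to match a 400 mM IAA stock, 4 mM K-NAA, and plain medium. Each candidate goes on all four, as does the TIR1-only parent to reveal toxicity. A strain known to arrest can show that the plates work, but it cannot tell her which auxin suits another factor.

She should then follow at least 100 synchronized animals per condition, noting stage and percent arrest daily. Continuing through day four will separate slow growers from arrested larvae. Any adults need their gonads inspected. She should also check GFP in several tissues after at least two hours, because TIR1 constructs with a degradable reporter can slow depletion.

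A factor stays on the shortlist if either auxin reproducibly arrests it while controls remain healthy. It can be set aside as "no requirement detected" only if development is normal and depletion is verified on both. Lingering or unmeasurable GFP leaves a negative undecided. Before abandoning an important candidate, she should examine a null allele, since invisible traces of protein may suffice.

Nobody knows how often the auxins disagree, so her shortlist may survive. These plates will tell her before the money is spent.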